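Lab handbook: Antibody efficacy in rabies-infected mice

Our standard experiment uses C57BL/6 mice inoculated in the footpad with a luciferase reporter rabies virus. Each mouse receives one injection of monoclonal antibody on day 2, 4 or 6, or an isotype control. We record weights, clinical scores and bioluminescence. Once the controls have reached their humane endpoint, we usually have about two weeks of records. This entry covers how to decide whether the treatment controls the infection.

Book housing for months. One dose may only postpone disease, even in immunocompetent mice, so counting healthy animals when the controls die can greatly overstate survival.

1. Follow every survivor well beyond three months. Intact mice can die more than two months after infection, and CD4-deficient mice around three months.

2. Analyze each dosing day separately, using imaging to confirm that the schedule spans nervous system invasion. Expect earlier treatment to work better, but verify this against final survival. Evidence favoring later treatment is thin.

3. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Virus can rebound two to three weeks after dosing, when a 13-day half-life still leaves about half to one third. Good health before then fits both delay and protection, and relapse remains possible afterward.

4. Image the footpad, spine and brain of each mouse throughout. Virus can keep replicating in the foot while the brain looks clear. Increase welfare checks when brain signal appears or rises, because illness can follow within days.

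5. Include treated mice lacking adaptive immunity. They show how much time antibody alone buys, and similar rebound timing in intact mice suggests failed host control.

6. Include an equally neutralizing antibody with disabled Fc effector functions. Survival can fall sharply without those functions, so neutralization alone predicts poorly.

7. Test apparent cures by quantitative RT-PCR. Imaging can miss fewer than roughly 10,000 transcripts per microgram of brain RNA, and healthy mice can retain viral RNA beyond four months.

Treat differences between small groups cautiously. Results vary among labs, so check these patterns with our own virus, antibody and dose. They may not apply with repeat dosing or vaccination, and they never justify delaying human post-exposure prophylaxis.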